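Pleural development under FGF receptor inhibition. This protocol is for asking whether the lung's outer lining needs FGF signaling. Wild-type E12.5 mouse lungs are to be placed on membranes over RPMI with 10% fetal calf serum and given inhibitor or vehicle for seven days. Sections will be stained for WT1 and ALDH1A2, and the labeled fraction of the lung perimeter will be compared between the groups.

Most people would blame poor staining on the inhibitor. However, both markers lose their in vivo patterns in week-old control explants too, judging by unquantified images.

1. Grow several vehicle explants first, to see what happens without the drug.
2. Process and stain them with uncultured E14.5 lungs, which test technique, and age-matched uncultured lungs, which test age.
3. Score blind to limit bias, keeping only markers that outline pleura in both cultured and uncultured tissue.
4. If controls show no reliably identifiable mesothelium, omit this end point from the cultures and study pleura in uncultured lungs.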